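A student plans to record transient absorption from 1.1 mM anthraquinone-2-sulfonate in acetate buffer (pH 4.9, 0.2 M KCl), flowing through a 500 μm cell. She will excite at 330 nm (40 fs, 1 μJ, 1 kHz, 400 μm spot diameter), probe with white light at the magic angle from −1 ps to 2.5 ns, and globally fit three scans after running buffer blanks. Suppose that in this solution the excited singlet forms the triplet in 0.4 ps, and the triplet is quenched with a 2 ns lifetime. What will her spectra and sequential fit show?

She will see singlet excited-state absorption turn into the triplet spectrum within a picosecond or so, followed by a slow decay. The sequential fit should give two evolution-associated spectra, a singlet with a lifetime of about 0.4 ps and a triplet with one of about 2 ns.

The signals will be mainly positive, with prominent triplet absorption in the near ultraviolet and blue, because the ground-state bleach near 330 nm lies at or beyond the edge of a typical probe. Taking a rough absorption coefficient of 5,000 M⁻¹ cm⁻¹, the absorbance at the pump wavelength is about 0.3, which gives ample signal, while flow limits photoproduct buildup.

The solvent and windows will produce a coherent artefact around time zero, but it should last only about 0.1 ps. With her blanks and routine chirp correction, the 0.4 ps step remains resolvable. At 2.5 ns, exp(−2.5/2), or about 29%, of the triplet survives. Her final spectrum will thus still show triplet absorption, but she will have recorded enough decay to fit its lifetime reasonably well.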